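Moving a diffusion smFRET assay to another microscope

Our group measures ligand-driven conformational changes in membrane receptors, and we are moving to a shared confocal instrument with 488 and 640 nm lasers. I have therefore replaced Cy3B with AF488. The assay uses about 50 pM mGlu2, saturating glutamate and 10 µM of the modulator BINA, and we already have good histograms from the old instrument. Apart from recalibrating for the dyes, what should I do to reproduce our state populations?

Ligand concentrations need choosing afresh for each laser line, and yours should fall to 1 µM BINA. You currently have 200,000 modulator molecules per receptor. That is harmless near 532 nm, but at 488 nm BINA produces fluorescent background that can swamp single molecules. At a tenth of the dose, with glutamate saturating, you can expect resolvable bursts and undiminished reorientation of the flytrap domains.

Start by diluting your BINA stock tenfold, which lets you add the same amount of solvent as before. Combine 30 to 100 pM receptor, 10 mM glutamate and 1 µM BINA. Buffered saline at pH 7.4 containing 0.005% LMNG, 0.0005% CHS and 0.005% GDN suits AF488/AF647.

Next, record blanks without protein, both with and without ligand, at the power you will really use. Invert your maximum interphoton time to estimate the search threshold, so that 0.16 ms gives around 6 kHz. The blanks need to be comfortably lower.

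During analysis, calculate corrected counts as raw counts minus the product of background rate and burst duration. Use separate rates for each detector channel and ligand condition. Skipping this in the donor channel makes efficiency look too low and stoichiometry too high. Don't count on it to make 10 µM usable, because it only corrects bursts that you can still find.

Then borrow time on a green laser and confirm that a Cy3B reorientation sensor gives the same active fraction at both doses. Domain closure is the wrong readout, as BINA adds no significant closure to saturating glutamate. Redo this check whenever the agonist, detergent or construct changes.

Finally, judge agreement between dye pairs by populations rather than peak positions, and publish the dose used with each.

This advice rests on limited, qualitative evidence, and 1 µM is not a proven optimum, so trust your own controls. For other ligands, run blanks and a titration. Leave clean ones alone, and choose a redder donor if every saturating dose is too bright.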